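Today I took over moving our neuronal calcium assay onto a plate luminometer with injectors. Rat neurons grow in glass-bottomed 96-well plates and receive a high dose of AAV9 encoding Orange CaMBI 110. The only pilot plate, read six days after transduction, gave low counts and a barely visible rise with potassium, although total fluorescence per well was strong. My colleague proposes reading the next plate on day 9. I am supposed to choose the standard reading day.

Each well's reading sums light from all its neurons, whatever state their sensor is in. Overexpressed Orange CaMBI 110 aggregates into puncta, leaving cells fluorescent but barely luminous and unresponsive. That could explain our strong fluorescence and poor counts, in which case day 9 moves the wrong way.

The luminometer cannot show me puncta, so I will put the pilot under a high-power fluorescence objective. Then I will transduce fresh plates on staggered dates, intending to read each on day 4. Even day 5 may be too late at this dose. Since that window is only a rough guide, I will score puncta daily from day 3 and include some wells with less virus.

A plate is ready when its cells are evenly filled and a spare well brightens with 30 mM potassium. Only faint, diffuse cells earn extra time. I cannot remove individual cells from a well's total, so I will reject visibly affected wells before reading and report how many. I will also correct for substrate decay and confirm that calcium-insensitive luciferase wells hardly react to injection.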